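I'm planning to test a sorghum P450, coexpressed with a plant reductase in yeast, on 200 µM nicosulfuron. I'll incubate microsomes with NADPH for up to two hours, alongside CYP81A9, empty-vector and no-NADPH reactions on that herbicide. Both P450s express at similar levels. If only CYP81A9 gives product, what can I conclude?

You would be resting a negative on one assay format, which misleads when the format itself keeps enzyme and substrate from reacting. Nicosulfuron is a known example: intact yeast can give no product despite containing an active P450, probably because they take it up poorly.

That failure requires intact cells, and your reactions have none. The membranes are directly exposed to herbicide and cofactor, and product from CYP81A9 would show that the assay reports this very reaction. Microsomal blanks on unvalidated substrates call for whole-cell feeding, but yours would be validated.

Go ahead, and if the result is as you describe, report that the sorghum enzyme has no detectable nicosulfuron-hydroxylating activity under these conditions.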